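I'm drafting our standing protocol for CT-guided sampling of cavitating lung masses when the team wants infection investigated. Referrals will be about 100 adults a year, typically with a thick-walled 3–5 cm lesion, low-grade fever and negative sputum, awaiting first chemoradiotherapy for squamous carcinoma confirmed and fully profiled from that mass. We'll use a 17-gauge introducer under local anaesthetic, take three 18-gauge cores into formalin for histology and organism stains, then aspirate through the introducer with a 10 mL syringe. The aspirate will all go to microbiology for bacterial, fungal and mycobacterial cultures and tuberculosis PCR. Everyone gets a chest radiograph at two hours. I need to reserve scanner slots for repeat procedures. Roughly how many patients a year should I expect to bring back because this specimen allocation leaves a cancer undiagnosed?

Let's start with what would have to happen for someone to come back. Ordinarily we would worry that a cavitating mass yields necrotic cores, and that sending all the aspirate to microbiology throws away the cytology that might have rescued the diagnosis. But our patients already have squamous carcinoma confirmed and fully profiled from this very mass. Even if every core shows only debris, that diagnosis stands, and we need no more tissue for molecular testing.

Could we miss a second malignancy or another tumour component? Occasionally a sample misses one, but we are sending three cores to histology, and cavity fluid would add little. They have not yet had chemoradiotherapy, so we aren't looking for recurrence or transformation after treatment either. Someone referred without a tissue diagnosis would be a different case, outside the population described.

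Next we should consider what our materials do to the specimens. Formalin kills organisms as it preserves tissue, so the cores cannot be cultured, but they can still show fungal invasion, and the aspirate stays unfixed. Local anaesthetic can inhibit microbial growth, although it goes into the chest wall and little should reach the cavity. Taking cores first may make the aspirate bloody, and a thick-walled lesion may yield little fluid. Those things could occasionally leave the infection question unanswered, but none can undo the cancer diagnosis. Likewise, a pneumothorax on the two-hour radiograph might need a drain, which has nothing to do with where we sent the specimens.

So we should expect essentially zero of the 100 patients a year to return because this allocation left a cancer undiagnosed, and we can be very confident of that. We can keep the allocation as drafted and reserve no scanner slots for that reason.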